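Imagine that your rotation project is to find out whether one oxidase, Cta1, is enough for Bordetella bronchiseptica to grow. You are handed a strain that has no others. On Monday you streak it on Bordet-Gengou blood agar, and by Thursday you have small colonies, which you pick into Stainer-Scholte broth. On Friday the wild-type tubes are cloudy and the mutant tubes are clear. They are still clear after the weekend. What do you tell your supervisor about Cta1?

Most of you would repeat the inoculation, then declare Cta1 insufficient. But repeating it preserves the trouble, which is the plate the cells came from. Restreak once on Stainer-Scholte agar, supplemented just like your broth. Allow perhaps two or three days at 37°C, then pick into liquid, treating wild type identically. This mutant now grows about as fast as wild type. Nobody knows why, and the evidence is qualitative and from one background. So with any other mutant, inoculate equal densities from both agars. If only the matching agar gives growth, suspect culture history.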